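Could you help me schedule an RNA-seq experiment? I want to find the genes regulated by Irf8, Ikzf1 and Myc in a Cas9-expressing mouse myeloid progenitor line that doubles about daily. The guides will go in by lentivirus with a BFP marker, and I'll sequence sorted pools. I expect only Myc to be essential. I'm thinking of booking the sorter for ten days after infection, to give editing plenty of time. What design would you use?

Move the main harvest to day 4 for Irf8 and Ikzf1. A pooled knockout can have a clear signature on days 3–5 and lose it from day 7, even when the gene is non-essential, so day 10 alone could miss real targets. That happens with Gata3 in mouse Hoxb8-FL progenitors. Its reach beyond that case is unsettled and results vary by lab, so the plan includes a test in your line.

1. Collect Myc before survival falls. Day 2 is workable, although it hasn't been shown to beat day 4. Keep the others at day 4, as going much earlier risks leftover protein.
2. Include non-targeting and safe-locus controls at every harvest. Three guides per gene with eight replicates each is one workable layout.
3. Sort BFP-positive cells and expect diluted effects, since half or fewer of the alleles may be frameshifted. Call targets at adjusted P below 0.1 and absolute log2 fold change above 0.2.
4. Keep the same cultures going and sort again on day 10. At both harvests, deep-sequence the cut sites to quantify frameshifts, and compare expression with that day's safe-locus cells.

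Then judge each gene separately:

- An equally strong late response means day 10 suits that gene.
- A weaker response with fewer frameshifts suggests overgrowth by cells that retain function. Use the early sample.
- A weaker response with steady frameshifts also calls for the early sample. Confirm that the protein is gone before inferring compensation.
- With no response on either day, look at the protein first. If it is long-lived and still plentiful in edited cells on day 4, wait for depletion and collect promptly afterwards.

Book the sorter for days 2, 4 and 10, and build your target lists from the early sorts unless these checks justify a later day.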